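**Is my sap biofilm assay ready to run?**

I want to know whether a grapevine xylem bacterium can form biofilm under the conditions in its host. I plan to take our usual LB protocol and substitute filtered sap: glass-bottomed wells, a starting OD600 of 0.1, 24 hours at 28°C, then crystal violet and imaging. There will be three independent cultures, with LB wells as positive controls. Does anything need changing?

**Best answer**

You are copying the liquid of a habitat without copying its solid boundary. Attachment depends on cells, fluid and surface together, so an organism can grow in its native fluid and still fail to settle on a foreign material.

In the vine, your bacterium meets cellulose-rich vessel walls, whereas your wells offer it glass. The likely error is an underestimate, which you might report as an inability to form biofilm in sap. The LB control won't protect you. A xylem bacterium can make plenty of biofilm in rich medium yet very little in sap on bare glass or PVC, probably because the wall is missing.

Before running, add wells coated with carboxymethyl cellulose coupled to dopamine, which anchors it. This can raise coverage on glass about sixfold in sap, though the evidence is limited to one strain.

Dissolve the conjugate in water at 5, 10 and 20 mg/mL, and add 20 µL of 1 M NaOH per mL. Cover the well bottoms, leave overnight at 37°C, and rinse three times. Run these beside bare wells in both media, measuring growth too. Give every combination a cell-free blank, since the coating may bind crystal violet, and adopt the concentration that best separates cultures from blanks.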